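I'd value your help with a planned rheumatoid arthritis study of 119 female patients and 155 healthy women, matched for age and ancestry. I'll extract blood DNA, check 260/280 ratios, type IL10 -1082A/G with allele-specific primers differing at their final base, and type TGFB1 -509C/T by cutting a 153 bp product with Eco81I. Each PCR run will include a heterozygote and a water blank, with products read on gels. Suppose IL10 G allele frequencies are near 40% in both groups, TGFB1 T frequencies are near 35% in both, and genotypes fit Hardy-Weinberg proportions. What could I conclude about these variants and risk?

Let's imagine that we report no association and are wrong, although every heterozygote and blank looked fine. Those controls show that each run could detect both alleles without contamination, so they cover most run-to-run drift. What they can't see is a problem in an individual tube. A poor extract might lose one IL10 reaction, a mismatched primer might extend, or incomplete Eco81I digestion might make a cuttable homozygote look heterozygous.

How much error would we need? If the true IL10 allelic odds ratio were 1.5, a control frequency of 40% would imply 50% in patients. Hiding that takes about 24 net miscalls among 238 patient alleles, all in one direction and sparing the controls. Dropout or partial digestion on that scale would also tend to disturb heterozygote proportions. Hardy-Weinberg testing is not very sensitive, but together with working controls it makes this an unlikely story. A few percent of errors shared by both groups would only slightly weaken an association.

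We could more easily go wrong by asking too much of the sample size. With 238 and 310 alleles, the standard error of the log odds ratio is roughly 0.18 for either variant. An observed odds ratio near 1 therefore has a 95% interval of roughly 0.7 to 1.4. That argues against large effects, but leaves room for the odds ratios of 1.1 or 1.2 typical of common risk variants.

So we can take the result at face value. Provided the genotype distributions are also similar, neither IL10 -1082A/G nor TGFB1 -509C/T shows evidence of association with rheumatoid arthritis in women of this ancestry. We would report the odds ratios with their intervals, concluding that a strong per-allele effect is unlikely while a small one remains possible.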